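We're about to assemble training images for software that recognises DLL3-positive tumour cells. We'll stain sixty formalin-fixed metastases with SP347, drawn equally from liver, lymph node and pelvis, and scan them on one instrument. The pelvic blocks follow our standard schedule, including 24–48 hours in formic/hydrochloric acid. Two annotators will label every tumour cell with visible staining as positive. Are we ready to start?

Not until you've considered that one subset undergoes a punishing extra step, yet is labelled by the same rule as the rest. The rule presumes that preparation can hide a target but never imitate it. If it does imitate it, observers will agree with each other and still be wrong, because both see the same altered material.

For you, that subset is the decalcified pelvis. The software could learn an artefact as its definition of positivity, then score well on test images carrying the same mistake.

Strong acid for that long can put SP347 staining on the membranes of cells that lack DLL3. It also dims authentic staining, which is typically cytoplasmic and granular. This is known from limited cell-line evidence, with no established mechanism or frequency in tissue.

Attach the decalcifier and exposure time to every image, and have annotators mark the two compartments separately. Classify membranous-only pelvic specimens as indeterminate and remove them from both training and test sets. Don't reuse them as negatives, because true expression may have been lost. Keep weak and mixed staining in the liver and node samples as positive. For dependable bone examples, obtain undecalcified tumour or tissue from a validated gentle process, and then begin annotating.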